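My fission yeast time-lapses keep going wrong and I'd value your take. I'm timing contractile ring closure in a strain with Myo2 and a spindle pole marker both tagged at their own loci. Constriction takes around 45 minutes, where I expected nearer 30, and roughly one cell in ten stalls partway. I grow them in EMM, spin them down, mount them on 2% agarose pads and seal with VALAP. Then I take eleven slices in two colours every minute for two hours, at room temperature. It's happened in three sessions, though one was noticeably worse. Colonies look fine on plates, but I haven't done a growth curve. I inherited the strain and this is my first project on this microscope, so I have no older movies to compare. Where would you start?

I'd start with light damage, given the stalls and 2,640 exposures per movie. On one pad, compare your usual settings with a distant field given five slices every two minutes at half power. If closure speeds up, keep the gentler settings.

Measure the stage temperature too, since a cool room slows constriction and could explain your worse session. Hold it at 25°C, or whatever your expected timing was measured at.

If both fields stay slow, suspect the mount. Use log-phase cells, spin gently, make fresh pads in EMM with supplements, and leave an air pocket. A lectin-coated dish is a good fallback.

Then test the strain, because tagged Myo2 can be impaired despite healthy colonies. Borrow an Rlc1-GFP strain to image alongside it, and switch if only yours is slow.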